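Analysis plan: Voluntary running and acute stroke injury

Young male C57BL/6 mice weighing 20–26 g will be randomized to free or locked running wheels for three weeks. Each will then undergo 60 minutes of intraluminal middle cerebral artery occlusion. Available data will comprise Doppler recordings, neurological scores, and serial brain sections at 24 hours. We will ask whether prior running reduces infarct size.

Model specification. Our comparison requires lesions confined to one arterial territory. We will therefore omit the customary common carotid closure. In roughly half of this strain, the posterior cerebral artery relies on carotid inflow, and interrupting it can about double the infarct. A chance excess of such mice in either group could mimic or hide an exercise effect.

Three conditions will apply jointly. The common and internal carotids will stay open throughout. The coating will measure 1.5 mm, because longer coatings can obstruct the posterior artery's origin. The pterygopalatine artery will be temporarily tied, because its collateral flow otherwise leaves ischemia incomplete.

Surgery. With the mouse anesthetized, the surgeon will retract the hyoid gently rostrally using a suture around its tip at the stylohyoid attachment. The occipital artery will be ligated and divided, and the posterior digastric belly drawn laterally for exposure clear of the nerves. The external carotid will be doubly ligated distally and cut between the ties, and the releasable pterygopalatine tie placed. With stump sutures tensioned against bleeding, a 0.23 mm filament will be advanced until flow drops sharply, then secured. An hour later, the surgeon will withdraw it, seal the stump, and undo the tie.

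Quality control. Flow should decline by over 80%; otherwise, filament position and the tie will be checked. Since this recording cannot rule out posterior ischemia, every hippocampus and thalamus will be examined. Infarcts there will be reported by group and will trigger a review of coating length and carotid patency.

Outcome. A blinded assessor will compute edema-corrected infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. We will report the difference between group means with its 95% confidence interval.

Validation. Evidence for this approach is narrow, and other laboratories' experience is inconsistent. A local pilot must confirm posterior sparing and supply the variance for group sizes. Conclusions will cover only young males, this duration, and 24-hour outcomes.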